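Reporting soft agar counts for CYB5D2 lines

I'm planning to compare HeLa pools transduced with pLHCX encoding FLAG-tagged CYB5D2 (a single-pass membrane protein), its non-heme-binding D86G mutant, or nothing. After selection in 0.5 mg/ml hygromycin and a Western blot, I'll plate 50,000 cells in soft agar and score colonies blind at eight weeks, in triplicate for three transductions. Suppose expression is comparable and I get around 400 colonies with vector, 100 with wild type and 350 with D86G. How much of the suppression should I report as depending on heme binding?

Wild type removes 300 of the 400 colonies seen with vector, a 75% suppression. D86G removes only 50, or 12.5%. The mutation therefore abolishes 250 of the 300 colonies' worth of suppression, which is about 83%.

Could an overexpressed membrane protein, especially the mutant, be altering growth through ER stress? Substantial chronic stress would be expected to reduce colony formation, yet the mutant grows almost like vector. Any such penalty fits within that 50-colony gap, and removing it would only move the estimate towards 100%. To explain the main result, stress would have to be much greater with wild type than with a comparably expressed point mutant. That is unlikely, particularly in stable retroviral pools, which usually express at moderate levels, so it doesn't change the interpretation.

Average the triplicate wells, calculate (D86G − wild type)/(vector − wild type) for each transduction, and give the mean and spread of those three values alongside the counts. The difference between 350 and 400 may be within experimental variation, so don't describe the remainder as a heme-independent activity unless it holds up across transductions.

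Report that most of the suppression, roughly 80–85%, depends on heme binding as judged by the D86G mutant, with wild type reducing colony formation by 75% and D86G by only about 13%.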